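A neurobiologist would naturally assume that stripes of guidance protein strong enough to repel one kind of neuron are strong enough to test its neighbours. Yet a second population can lie evenly across those stripes, and gather on them when given fivefold more protein. A dose proven on one responder can leave another below its threshold.

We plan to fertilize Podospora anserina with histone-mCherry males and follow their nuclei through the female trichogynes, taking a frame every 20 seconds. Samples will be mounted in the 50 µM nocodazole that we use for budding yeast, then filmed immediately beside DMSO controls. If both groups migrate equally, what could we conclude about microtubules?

The plan lets a dose from one system judge another, where too weak an input would look just like indifference. Match the parts:

- The readily repelled neurons correspond to yeast.
- The seemingly indifferent neurons correspond to Podospora.
- The coating concentration corresponds to the nocodazole dose.
- Even scattering corresponds to unchanged migration.

Equal migration would therefore settle nothing. Remaining bundles could carry the nuclei, and a real dependence would be missed.

The analogy cannot supply the dose. It is a particular, unexplained finding that Podospora bundles can survive 175 µM while about 350 µM removes nearly all of them at once. Results vary between laboratories, so establish your own requirement. From a 10 mg/mL DMSO stock, prepare a roughly twofold series from 30 to 350 µM, the top dose taking 10.5 µL per mL. Test it on tubulin-GFP trichogynes and keep the lowest dose that clears them in time. Then film nuclei and microtubules together, matching DMSO and checking that any arrest reverses on washout.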